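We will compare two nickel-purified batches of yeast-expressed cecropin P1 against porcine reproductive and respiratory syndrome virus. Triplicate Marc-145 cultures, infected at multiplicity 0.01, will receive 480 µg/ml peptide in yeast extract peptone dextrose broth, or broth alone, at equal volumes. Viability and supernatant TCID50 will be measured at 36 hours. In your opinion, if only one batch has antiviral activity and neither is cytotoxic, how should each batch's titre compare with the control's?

The obvious expectation is that the active batch will give a lower TCID50 than the broth control, while the inactive batch will match the control within assay scatter.

The broth deserves a moment's thought, because it adds sugar, peptides and yeast components and dilutes the culture medium, any of which could shift viral yield. However, all three groups receive the same volume, so any such shift applies to the control as well. To erase the difference between batches, the broth would have to inactivate the peptide or suppress replication so severely that every titre approached the detection limit. A modest addition to viable cultures is unlikely to do either, and the control titre will show directly that the virus grew.

The straightforward expectation holds. With viability similar throughout, the active batch should reduce the titre by an amount that depends on its potency, and the inactive batch should be indistinguishable from broth alone. Compare the log titres, allowing for ordinary endpoint variation of roughly 0.3 to 0.5 log.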